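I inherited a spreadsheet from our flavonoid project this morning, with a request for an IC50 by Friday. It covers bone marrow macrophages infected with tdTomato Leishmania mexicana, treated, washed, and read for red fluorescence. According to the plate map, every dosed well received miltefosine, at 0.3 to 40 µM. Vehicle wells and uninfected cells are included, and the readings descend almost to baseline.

Ordinarily I would fit the fluorescence, whose weakness is that any light from the compound gets counted as parasites. That matters with flavonol aglycones in macrophages, where lingering background would send me to stained amastigote counts. But this plate received only miltefosine, which does not fluoresce here, so the ordinary analysis stands.

I'll subtract the uninfected-cell background, compute 100 × (1 − treated/vehicle), and run a logistic fit against log dose. Once I've confirmed that points lie on both sides of 50%, I'll send the IC50 with its confidence interval.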